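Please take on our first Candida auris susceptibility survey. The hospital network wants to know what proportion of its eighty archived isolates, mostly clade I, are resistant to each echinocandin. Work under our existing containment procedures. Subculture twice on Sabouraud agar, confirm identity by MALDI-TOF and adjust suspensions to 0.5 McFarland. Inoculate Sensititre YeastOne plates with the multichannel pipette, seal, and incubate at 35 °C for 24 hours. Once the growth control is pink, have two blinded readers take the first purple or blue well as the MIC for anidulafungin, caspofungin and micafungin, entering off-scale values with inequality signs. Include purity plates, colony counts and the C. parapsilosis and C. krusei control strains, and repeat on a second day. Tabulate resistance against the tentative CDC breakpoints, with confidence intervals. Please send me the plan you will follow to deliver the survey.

The survey depends on a colour change meaning the same thing in Candida auris as in the species for which YeastOne reading rules were established. The dye reports metabolism, so the method assumes that susceptible cells become largely inactive above the MIC.

Most routine concerns are covered. MALDI-TOF identifies this species reliably with a current library, and purity plates detect mixtures. Clumping could distort the inoculum, but it is less typical of clade I and colony counts provide a check. Requiring a pink growth control protects against reading slow isolates too early.

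Caspofungin is the important exception. C. auris often shows trailing or paradoxical growth with this drug, as cell wall stress responses allow survival without a resistance mutation. Taking the first purple or blue well handles regrowth above a clear inhibited zone, but fails if residual metabolism keeps the intervening wells pink. Susceptible isolates could then read at or above the tentative breakpoint of 2 mg/L, or even off scale. Both readers and both days could agree, and the control strains could remain in range because they do not test this behaviour. In a collection dominated by one clade, the error could affect many isolates together. Anidulafungin and micafungin are much less prone to it, and true resistance, usually caused by FKS1 mutations, generally raises their MICs too.

The survey will follow the specified containment, testing and repeat procedures, with two additions, because the risk of overstating caspofungin resistance is high, although its size here is uncertain. First, isolates reaching any echinocandin breakpoint will undergo FKS1 hotspot sequencing, extended to the whole gene if anidulafungin or micafungin resistance remains unexplained. Second, the report will give anidulafungin and micafungin proportions, each using 4 mg/L, as the primary results with confidence intervals. Caspofungin readings will be tabulated separately as provisional, and isolates elevated for that drug alone, without an FKS1 mutation, will be reported as probable assay artefacts rather than counted as confirmed resistant.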